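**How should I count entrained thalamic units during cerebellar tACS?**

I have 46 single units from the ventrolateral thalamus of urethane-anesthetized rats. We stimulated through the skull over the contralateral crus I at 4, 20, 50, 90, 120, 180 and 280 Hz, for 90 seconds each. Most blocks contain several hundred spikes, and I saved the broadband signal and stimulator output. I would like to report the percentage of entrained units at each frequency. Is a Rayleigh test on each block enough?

**Accepted answer**

No, it could reject some of your best units. In this preparation, many responsive cells fire at two phases about 180° apart, probably because differently oriented Purkinje cells are driven on alternate half-cycles and their outputs converge. Expect this especially at 90 and 120 Hz, near the strongest entrainment. The Rayleigh test, phase-locking value (PLV) and pairwise phase consistency all rest on a vector sum. Equal opposing peaks send PLV toward zero, and even a 2:1 split leaves only a third of it.

**The essential fix is to score doubled phases too, in every block.** With the N spike phases in radians:

```
plv1 = abs(mean(exp(1j*theta)))
plv2 = abs(mean(exp(2j*theta)))
responsive = max(plv1, plv2) > 4.2/sqrt(N)
bimodal = responsive and plv2 > plv1
```

Doubling superimposes the opposing peaks. The last line compares the scores because one narrow peak raises both. Plot all the phase histograms as well, since a unit can switch shape between frequencies.

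The cutoff is deliberately strict, which helps with seven tests per unit. The 99th percentile of the maximum is about 2.3/√N for independent spikes. Thalamic cells often burst, so estimate your own chance level by recalculating phases with fake periods unrelated to the stimulus or its harmonics. Make sure your conclusions hold at other cutoffs.

Before trusting double peaks, exclude artifact harmonics and missed spikes at the current's crest and trough. Subtract a moving cycle-averaged template from the broadband signal, as notching the fundamental is insufficient, and check that spike shapes match across phases. Also fit each peak's unwrapped phase against frequency. The slope in radians per hertz over 2π should imply a lag of roughly 5 ms.

Report your percentages alongside the bimodal fraction and both tuning curves. Keep the curves separate, because PLV2 needs peaks half as wide for an equal score. Avoid reading a shape change as a change of inputs, since unequal opposing inputs look unimodal when locking is weak.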